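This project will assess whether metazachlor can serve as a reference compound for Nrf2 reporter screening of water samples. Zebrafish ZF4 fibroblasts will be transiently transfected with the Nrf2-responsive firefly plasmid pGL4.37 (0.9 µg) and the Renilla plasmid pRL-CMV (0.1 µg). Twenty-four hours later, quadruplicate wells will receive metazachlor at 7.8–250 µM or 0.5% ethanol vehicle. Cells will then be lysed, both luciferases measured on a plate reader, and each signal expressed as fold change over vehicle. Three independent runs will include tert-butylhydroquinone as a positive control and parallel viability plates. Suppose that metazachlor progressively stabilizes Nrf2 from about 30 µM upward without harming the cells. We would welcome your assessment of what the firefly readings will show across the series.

The firefly readings should stay near the vehicle value at the lowest concentrations, begin to rise around 30 µM, and increase with dose towards 250 µM. In a twofold series, that means about onefold at 7.8 and 15.6 µM, a small increase at 31 µM and clearer induction above it. The maximum fold change, and whether it plateaus, cannot be predicted from the information given.

Stabilized Nrf2 accumulates in the nucleus and activates the antioxidant response elements driving firefly luciferase in pGL4.37. Since the cells remain healthy, no toxic downturn is expected, and tert-butylhydroquinone should also raise the signal.

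Competition from the strong CMV promoter could in principle divert expression machinery from the reporter. However, pRL-CMV is only a tenth of the transfected DNA and is equally present in treated and vehicle wells. Any steady drain would lower absolute counts and largely cancel in the fold change, leaving the upward trend intact.

The design is suitable, and a reproducible curve across the three runs would support metazachlor as a reference compound.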